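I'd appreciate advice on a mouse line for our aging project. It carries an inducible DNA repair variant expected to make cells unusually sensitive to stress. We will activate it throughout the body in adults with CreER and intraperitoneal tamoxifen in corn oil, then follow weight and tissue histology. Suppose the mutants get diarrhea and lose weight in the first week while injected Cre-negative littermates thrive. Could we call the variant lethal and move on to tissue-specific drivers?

Compare injection routes before making that call. Thriving controls show that mice without the induced variant tolerate your injections. They leave open whether the variant is lethal alone or only together with the procedure.

That distinction matters in adult Rosa26-CreER mice switched to Mdm2 I438K. Intraperitoneal tamoxifen in sunflower oil injures their gut and drives weight down to humane endpoints, while subcutaneous dosing recombines the allele efficiently without doing so. Whether this carries over to your allele or to corn oil isn't established, so test it on a small scale.

1. Divide a few mutant littermates between intraperitoneal and subcutaneous injection, using identical doses of one preparation.
2. Weigh them daily and apply your humane endpoints.
3. Collect gut from both groups on the same day, early enough to stay within those endpoints.
4. Assess histology and recombination of the repair allele itself, since a poorly switched mouse could look misleadingly well.

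Injury confined to the intraperitoneal group, at similar recombination, indicates a route effect. If you see that, keep your body-wide driver and induce the aging cohort subcutaneously.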